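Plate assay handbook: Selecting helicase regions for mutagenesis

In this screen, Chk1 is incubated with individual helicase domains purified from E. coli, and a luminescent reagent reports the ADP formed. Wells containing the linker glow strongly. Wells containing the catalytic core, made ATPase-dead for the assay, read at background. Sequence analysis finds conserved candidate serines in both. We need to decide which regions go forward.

1. Do not rank regions by luminescence and discard the lowest. The core may have misfolded, and a dark well can conceal a stretch that would be a good substrate alone.
2. Give every core cluster two new constructs, one longer and one of about 120 residues inside it. This is the essential test, as nobody can yet say how common hidden sites are. Cut within the fold, ideally at loops, leaving sequence on both sides of each serine.
3. Note solubility, because it determines how much a negative means.
4. Plate kinase-dead, tag-only and substrate-free controls, since any ATP hydrolysis produces light. Compare net ADP per mole of fragment.
5. Advance any region with a repeatable, kinase-dependent signal at either length, and mutate its conserved serines even if the linker is far brighter. Weak substrates can hold important sites.
6. Redesign dark constructs until short, soluble versions have also failed. Exclusion remains tentative, because distant docking contacts may be missing.
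7. Confirm phosphates by mass spectrometry, including in helicase from cells. ADP does not identify a site, and fragments can expose normally hidden ones.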